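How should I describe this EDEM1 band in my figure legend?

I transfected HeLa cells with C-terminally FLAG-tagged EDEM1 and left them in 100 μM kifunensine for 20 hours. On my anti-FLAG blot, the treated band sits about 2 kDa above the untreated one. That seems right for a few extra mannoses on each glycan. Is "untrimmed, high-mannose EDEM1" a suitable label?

Best answer: For now, write "slower-migrating EDEM1." After long kifunensine treatment, EDEM1 can run high even with its N-glycans removed. Its signal sequence is cleaved slowly, and keeping it would add about 2–4 kDa, so your arithmetic fits either explanation.

Run both denatured lysates with and without PNGase F on one gel, with the digests adjacent, and confirm complete digestion. If the digests align, credit N-glycans. Otherwise, say that mannose alone is insufficient and that delayed cleavage is a hypothesis. The evidence is limited to overexpressed protein at a high dose, so let your own digest decide.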